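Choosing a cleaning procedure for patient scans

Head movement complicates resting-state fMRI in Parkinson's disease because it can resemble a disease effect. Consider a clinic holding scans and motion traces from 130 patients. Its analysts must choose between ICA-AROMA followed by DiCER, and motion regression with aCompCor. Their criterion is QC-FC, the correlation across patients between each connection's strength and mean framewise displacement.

One score per pipeline is insufficient here. The aCompCor pipeline is deterministic, but ICA begins from random values. Its output varies, and DiCER magnifies the variation by fitting regressors to that output. Even with over a hundred patients, mean QC-FC can differ by about a tenth between runs and change sign.

Keep the inputs and settings constant, and run ICA-AROMA about ten times per patient under different recorded seeds. Confirm that the decompositions differ. For each repetition, redo tissue regression, DiCER, filtering and connectivity estimation, then calculate the signed mean and median absolute QC-FC. Averaging connectivity across repetitions beforehand would evaluate a different pipeline.

Report the mean, minimum and maximum of both summaries. When the aCompCor score lies within that range, state that the winner depends on the run. A fixed seed is no substitute, since it only preserves one arbitrary result.

The size of this variability rests on limited single-band evidence, so the clinic should rely on the spread it measures in its own patients.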